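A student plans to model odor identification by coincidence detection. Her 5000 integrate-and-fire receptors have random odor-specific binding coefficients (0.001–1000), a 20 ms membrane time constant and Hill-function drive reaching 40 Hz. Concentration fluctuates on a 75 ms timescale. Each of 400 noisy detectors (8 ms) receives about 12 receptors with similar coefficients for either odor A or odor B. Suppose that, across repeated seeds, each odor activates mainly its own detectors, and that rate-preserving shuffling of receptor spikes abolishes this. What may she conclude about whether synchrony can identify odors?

At 40 Hz, receptors fire every 25 ms, giving at most about three spikes per 75 ms fluctuation. An 8 ms detector can therefore distinguish aligned spikes from scattered ones. Twelve inputs at maximum rate supply about four spikes per window by chance, against up to twelve in a synchronous volley.

The shared membrane time constant helps that alignment, but cannot itself create odor specificity, since it is the same for both odors. Specificity comes from grouped receptors receiving similar drive from only one odor. Could variation erase it? Roughly, a 5% mismatch shifts spikes by 1 ms per interval and 4 ms per fluctuation, within the detector window, while dips in drive help erase accumulated offsets. Mismatches of 20% or more could substantially weaken synchrony unless groups were selected for similar overall responses. That limits generalization without invalidating the model.

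Saturation is another concern, because coefficients spanning six decades leave some receptors silent and others near 40 Hz regardless of fluctuations. These groups may contribute little, but the observed selectivity shows that enough informative groups remain. Mean rates alone cannot explain it, since shuffling preserves them and abolishes the effect.

She may conclude that, in this model, stimulus-induced synchrony read by coincidence detectors is sufficient to distinguish the two odors, and that the readout depends on relative spike timing. This is a valid proof of principle. It does not establish that animals use the mechanism, and varying the time constants would measure its tolerance.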